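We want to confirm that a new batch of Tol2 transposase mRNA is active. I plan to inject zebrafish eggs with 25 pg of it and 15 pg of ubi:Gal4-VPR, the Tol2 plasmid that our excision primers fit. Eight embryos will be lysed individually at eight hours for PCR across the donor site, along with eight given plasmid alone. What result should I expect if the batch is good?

Your test plasmid encodes a strong activator that will be integrated and widely expressed. Cargo of that sort can injure its host, which spoils any measurement that depends on who is still alive days later. This mix would leave hardly any larvae by day five, and for work at that age you would want QF-VPR, which most embryos tolerate.

Your samples, however, become lysate at eight hours. By then active transposase has cut the element out of some plasmids and the embryo has repaired the gaps. Later lethality can neither create nor erase those junctions.

A good batch should therefore give the short excision product in most or all co-injected embryos, with no such band from plasmid alone. Use the plasmid you have, and read the gel in the ordinary way.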